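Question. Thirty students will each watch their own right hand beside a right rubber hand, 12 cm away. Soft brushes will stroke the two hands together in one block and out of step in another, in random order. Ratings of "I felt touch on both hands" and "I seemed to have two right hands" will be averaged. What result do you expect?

Model answer. The score merges two experiences, so we should ask whether the manipulation reaches only one. If so, the other would mute it, much as a whole-cell assay misses suppression of the signalling protein Rho that is confined to the cell's bottom membrane. In this illusion, the danger arises with a wrong-sided rubber hand, which reduces ownership but can leave double touch high.

Here the model matches the real hand in both blocks, and only timing changes. Asynchronous brushing is a control that the pooled score is known to detect. I therefore expect a higher average with synchronous brushing, and would keep the combined score and compare the blocks by paired t-test.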